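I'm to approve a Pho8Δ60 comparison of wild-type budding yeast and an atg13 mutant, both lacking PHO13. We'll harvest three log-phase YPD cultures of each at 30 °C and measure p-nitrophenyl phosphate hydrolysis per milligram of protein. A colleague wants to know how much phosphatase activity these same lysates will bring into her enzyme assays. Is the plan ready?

The usual objection is that Pho13 also cleaves this substrate, but its gene is deleted.

What gives me pause is that we're sampling an accumulated product in multiplying cells. Any such level depends on loss as well as supply, so brisk production can leave little to see. With Pho8Δ60, growth probably dilutes the activated enzyme enough for a mutant with constitutive autophagy to resemble wild type. To call this mutant inactive, I'd first need to arrest division with hydroxyurea.

But nobody is asking how fast autophagy runs. My colleague needs the activity present in these tubes, and whatever growth has diluted away will be equally absent from her assays. If the strains read alike, their lysates really do contribute alike.

I'll approve the plan as written: harvest in log phase, assay the lysates, and report activity per milligram.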